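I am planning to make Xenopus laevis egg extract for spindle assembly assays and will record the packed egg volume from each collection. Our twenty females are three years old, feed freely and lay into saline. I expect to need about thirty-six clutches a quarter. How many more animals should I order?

You probably need none. Waiting three months after every ovulation misses a second, similarly sized clutch available a week later. With ethical clearance, give 500 U hCG, repeat after seven days, then rest the frogs for three months. This nearly doubles supply, at the price of another procedure and a higher, temporary corticosterone peak.

Second clutches cleave less well, perhaps for unrelated reasons, and their suitability for extract is not established. Compare their volume and spindle assembly with those of rested females' eggs, and adopt the schedule if they perform alike.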